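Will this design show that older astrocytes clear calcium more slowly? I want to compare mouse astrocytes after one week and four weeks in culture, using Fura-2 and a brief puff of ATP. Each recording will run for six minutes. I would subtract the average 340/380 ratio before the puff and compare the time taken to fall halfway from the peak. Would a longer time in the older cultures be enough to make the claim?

It would be enough only once you know that the baseline holds still in both groups. In cultured rat oviduct cells, the Fura-2 ratio can drift within minutes without stimulation, since the two signals can decline at different rates. For your astrocytes this is a risk to check. Upward drift makes recovery look slower and downward drift makes it look faster, so unequal drift between ages could imitate your result.

1. At each age, record six minutes without ATP under your usual illumination.
2. Plot 340, 380 and their ratio, with and without background subtraction. If drift is negligible beside your smallest response, keep your analysis. If subtraction removes it, that is the only fix you need.
3. If it persists, record another six minutes with far fewer exposures. A reduction points to bleaching or light damage. No change points to dye leakage, redistribution or a real shift in resting calcium, which would not be an artefact.
4. The first correction to try for remaining drift is an exponential. Collect at least 10 seconds before the puff, in 10 to 50 frames, and fit D(t) = a·exp(−bt) to the whole-field ratio in those frames only. Don't add the end of the trace, because any lingering response would be treated as baseline.
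5. Fit that same early window in each ATP-free recording and extend the curve to six minutes. If it misses the later data, don't use it, as it can add error.
6. If it predicts them, calculate R(t)·D(0)/D(t) for your stimulated cells. Confirm that unresponsive cells remain flat to the end, then move b across its uncertainty and recalculate amplitudes and recovery times.

Claim slower recovery if the baselines are stable, or if the age difference survives a correction that passes these checks. If neither applies, resolve the drift before comparing the ages.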